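Anyone using electric pulses to load RNA into cell-derived vesicles would assume that the beads holding those vesicles are just handles. Yet RNA clings to the beads, and some survives both washing and digestion. It gets counted as cargo, so pulsed and unpulsed samples look much alike.

Chemists who capture lead on DNA-coated beads meet something similar. In dilute buffer, the support and the DNA backbone hold several metals whatever the sequence, and a good lead yield passes for molecular recognition. In both cases, a large surface makes many feeble contacts, and their combined effect is credited to the thing under study.

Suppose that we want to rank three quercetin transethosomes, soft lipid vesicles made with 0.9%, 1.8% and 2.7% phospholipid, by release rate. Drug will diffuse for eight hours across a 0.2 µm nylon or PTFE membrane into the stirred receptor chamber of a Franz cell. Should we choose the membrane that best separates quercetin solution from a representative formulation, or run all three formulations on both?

Here too, everything measured must touch a solid that is supposed to do nothing. The pore walls correspond to the beads, and the drug and vesicles to the RNA or metal. But we sample the liquid, so whatever sticks makes the reading low, and can pass for sustained release.

Which material interferes has to be learned by testing. Dissolved quercetin crosses both at nearly the same rate, yet nylon slows the richest formulation about threefold, probably by associating with its vesicles. The fastest can thus appear slowest. A wide gap between solution and formulation cannot qualify a membrane that may have created it.

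Take the second course. Presoak the membranes for an hour in the receptor medium, 50% ethanol, and run the solution and every formulation about six times on each. Compare rates and starting delays, then sonicate the cut-up membranes in ethanol for 15 minutes and assay the extract. Reject the material that combines slower release, longer delay and more retained drug.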